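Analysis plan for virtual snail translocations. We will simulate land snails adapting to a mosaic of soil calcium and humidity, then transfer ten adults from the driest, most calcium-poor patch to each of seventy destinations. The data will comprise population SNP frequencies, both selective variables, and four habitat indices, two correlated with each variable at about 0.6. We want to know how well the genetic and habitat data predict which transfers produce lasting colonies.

When a patchy simulation's variables include both the drivers of adaptation and their proxies, coefficients estimated one variable at a time predict establishment better than those estimated jointly. A joint fit can forfeit roughly a third of the explained variation, and even unweighted environmental distance can beat it.

We will therefore run six single-variable latent factor mixed models. Each will use all SNPs above 1% minor allele frequency, with the factor count taken from a genetic principal component analysis. The coefficient vectors will form the columns of B, whose L rows represent SNPs. A destination's geometric genomic offset will be dᵀBᵀBd/L, where d contains its six differences from the source, scaled like the model inputs.

Our design falls within the known range of the advantage, with one source, few founders, balanced proxies and correlations under about 0.8. We will not extend the conclusion to wild snails or to variable sets that omit the drivers, where the benefit remains unsettled. Our primary prediction will be the ranking from separate fits, with the lowest offset first.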